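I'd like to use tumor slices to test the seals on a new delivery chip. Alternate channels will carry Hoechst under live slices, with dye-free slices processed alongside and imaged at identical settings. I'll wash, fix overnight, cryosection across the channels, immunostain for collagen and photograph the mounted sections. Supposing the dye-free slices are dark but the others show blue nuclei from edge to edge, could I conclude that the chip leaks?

Most people would ask about autofluorescence from fixation, but dark dye-free slices would dispose of that.

I'm more concerned that you would be dating a movement from a picture taken long afterwards. A durable signal accumulates all its journeys and doesn't say when each took place. In plant roots, some of a fluorescent reporter meant to stay in the cells that make it can slip into their neighbors, so a gene seems active over too broad a region.

Here the cells above the dye channels are the source, and those between them are the potential recipients. Dye acquired on the slide would look like dye acquired through a bad seal, and you might rebuild a perfectly good chip.

That can happen in tumor sections. Hoechst can remain in stripes after washing, fixing and cutting, then stain all the nuclei as soon as the section has been through buffer, probably because some is still free to enter the now permeable cells. Your picture therefore wouldn't establish a leak.

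Photograph the intact slice first. Then air-dry the sections in darkness and image them bare, since even a preliminary look in buffer can spoil the pattern. Sound seals should give bands at the spacing of the dye channels, matching the photograph. Only then stain for collagen, and fit that image to the dry one using the tissue outline.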